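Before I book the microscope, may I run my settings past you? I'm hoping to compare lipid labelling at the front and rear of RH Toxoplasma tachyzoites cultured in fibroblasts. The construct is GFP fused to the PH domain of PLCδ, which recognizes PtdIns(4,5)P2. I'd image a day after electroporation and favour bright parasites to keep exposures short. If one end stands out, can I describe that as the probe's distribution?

Yes, your plan is reasonable. Bright cells become misleading in cultured RH tachyzoites when they carry P4M or FAPP1-PH. Those probes grip a different lipid, PtdIns4P, and at high levels often create an apical cluster of vesicles filled with secretory cargo. You are using PLCδ, which does not cluster that cargo in these parasites.

Pick well-focused cells, keep the detector below saturation, and hold your settings constant. Subtract background, measure equal lengths of membrane at each end, and report the front-to-rear ratio. Book the session and use your bright parasites.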